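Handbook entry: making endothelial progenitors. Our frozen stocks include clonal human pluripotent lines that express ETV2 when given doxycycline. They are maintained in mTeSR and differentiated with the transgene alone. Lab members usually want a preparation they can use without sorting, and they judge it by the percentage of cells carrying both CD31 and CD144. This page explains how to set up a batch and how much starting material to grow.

Read the bottle first. You need plain DMEM/F12. The Advanced version is often called basal, but it contains insulin, and borrowing it from a mesoderm recipe can cut purity to roughly a third.

1. Plate single cells on Matrigel in mTeSR with 10 µM Y-27632 at 100,000–300,000 cells/cm². Begin with about 2 million per well of a six-well plate, because numbers will fall and a sparse culture will not fill in.
2. Inspect the plate 24 hours later. Proceed if it is nearly confluent, since this is the starting state the recipe depends on.
3. Rinse the wells, because leftover mTeSR carries insulin and growth factors into the induction.
4. Feed plain DMEM/F12 containing 1 µg/mL doxycycline. Leave out serum, growth factors, ITS and standard B-27. The last two supply insulin, which lowers purity. Richer media may also sustain unconverted cells, but that is unproven.
5. Give the same medium fresh on each of the following two days to maintain induction. Some cell loss is normal and is no reason to add supplements.
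6. Lift the cells with Accutase at 72 hours and run flow cytometry. Expect cobblestone wells and over 95% double-positive cells. Colony-like clumps suggest incomplete conversion, so recheck the medium and starting confluence.
7. Record yield as viable cells harvested × double-positive fraction ÷ cells seeded. Use it to size your next batch, because there is no net growth.
8. If you need more cells, replate on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2 for two days. Growth belongs after conversion, so report these counts separately.

Few lines have been characterized this way. Qualify each new clone at 1, 2 and 3 million cells per well over three independent runs before setting acceptance limits. Do not assume these medium rules apply to mesoderm-first, growth factor or mRNA protocols, or that pure cells are mature.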